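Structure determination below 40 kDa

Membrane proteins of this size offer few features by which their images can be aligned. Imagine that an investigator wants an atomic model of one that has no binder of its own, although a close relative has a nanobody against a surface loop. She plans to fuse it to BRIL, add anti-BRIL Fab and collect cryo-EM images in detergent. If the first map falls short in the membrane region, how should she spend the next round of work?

The valuable resource here is the relative's nanobody, because its epitope is a loop that can be transplanted. Further linker design is the customary response, but careful design does not guarantee an interpretable target. In human MTCH2, fused BRIL resolves clearly while the target remains unbuildable, whereas a loop borrowed from UCP1, with an enlarged nanobody, supports model building. Firmer attachment is the likely reason. For other proteins the graft is a reasonable attempt without assured success.

The investigator should first apply target-masked local refinement to her BRIL data, since processing may explain part of the advantage. If the blur persists, she should choose a poorly conserved, mutation-tolerant loop that matches the donor loop in position and approximate length, and replace it. She then adapts the nanobody to bind NabFab, a universal anti-nanobody Fab, and adds NabFab and an anti-Fab nanobody.

The chimera must retain activity, and all four components must coelute on size exclusion. She should redesign a graft that fails either test and image one that passes before making any more linkers.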